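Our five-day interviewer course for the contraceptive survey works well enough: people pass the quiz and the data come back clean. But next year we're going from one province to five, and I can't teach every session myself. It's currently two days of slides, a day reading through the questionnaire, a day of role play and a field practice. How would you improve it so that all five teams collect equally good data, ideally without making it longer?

I'd swap most of the lecturing for scored practice and make everyone pass the same observed interview. A quiz and clean data can't show whether teams ask and probe alike, which is your main risk with five trainers.

- Spend day one on essentials, consent and privacy, using short recordings of your teaching so everyone hears the same thing.
- Use days two and three to learn the questionnaire by interviewing in threes on the tablets. Script hard cases, such as covert use, a forgotten implant or a husband walking in.
- On day four, run field practice with an observation checklist. If your questionnaire prompts for each method, score whether every prompt is read, even after a "no" to current use, since skipping them can miss even implant and injectable users. That doesn't hold everywhere, so compare spontaneous and prompted answers in your pretest.
- On day five, debrief and certify. Everyone codes the same recorded interviews and conducts a scripted one. I'd require about 90% agreement with your key and no consent or privacy failures, with one retest.

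Beforehand, train the five leads together, have each teach a session back, and check that they score the same interview alike. Recruit 10 to 15% extra trainees so that failing someone is feasible, and pretest any translations. If the leads are inexperienced, stagger the courses so each can assist you first.

During fieldwork, keep one shared log of rulings and review early recordings from every interviewer, with consent. Swap supervisors between provinces occasionally, because team differences will otherwise look like real provincial ones.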